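Probe-based single-cell assays are meant to measure expression by adding up counts from several probes per gene. I read that one probe can supply nearly everything, possibly through differences in binding or target accessibility. What I take from this is that a count reflects the detector's fit to its target as well as abundance.

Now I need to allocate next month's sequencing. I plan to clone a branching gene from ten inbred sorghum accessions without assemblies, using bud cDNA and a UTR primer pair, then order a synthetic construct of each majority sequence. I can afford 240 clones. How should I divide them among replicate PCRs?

My replicates would share one detector, so they would share its preferences. My primer pair is like a lone probe, and any transcript it handles badly will read low. I could pay to synthesise a minority form. Averaging won't rescue me, since I need each form's identity.

Duplicated first exons with different 5′ UTRs can make the majority clone primer-dependent, even in inbreds. I'll therefore spend the clones on two non-overlapping forward primers per accession, in separate reactions with a common reverse primer, at twelve clones each. I'll keep the tallies apart and reserve time to sequence the locus and upstream region wherever they conflict. Those constructs will wait until each transcript has a genomic source.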